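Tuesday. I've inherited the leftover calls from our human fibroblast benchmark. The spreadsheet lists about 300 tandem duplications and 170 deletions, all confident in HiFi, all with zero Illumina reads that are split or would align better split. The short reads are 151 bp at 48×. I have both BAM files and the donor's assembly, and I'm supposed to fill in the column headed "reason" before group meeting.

I could type "identical copies" all the way down, but a zero can also mean that hardly any correct reads crossed a perfectly recognisable junction. For duplications, that is the likelier story. I need to test each possibility.

Would a flawless read notice the variant? I'll take all 151 bp windows over each breakpoint and find the fraction that prefer a reference with only this variant introduced to the untouched one. Under 0.3 earns "uninformative".

Did we get flawless reads? BAM depth mixes in noisy reads and other copies, so I'll remap to the variant allele and count crossings free of mismatches and indels. Heterozygotes should get about 24 before errors, with supported calls giving the practical yardstick. Under five, with a fraction of at least 0.5, earns "probably poorly sequenced". Both problems may apply. High on both means checking software thresholds.

All this fails if my alleles contain errors, so they come first: calls at least 4 kb apart, haplotype-separated consensus, 2 kb flanks, one event of the expected size, at least three well-matched spanning reads, nothing residual.

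Then I'll simulate matching reads from the assembly, see whether the distinctive junctions come back, and total the classes by variant type.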